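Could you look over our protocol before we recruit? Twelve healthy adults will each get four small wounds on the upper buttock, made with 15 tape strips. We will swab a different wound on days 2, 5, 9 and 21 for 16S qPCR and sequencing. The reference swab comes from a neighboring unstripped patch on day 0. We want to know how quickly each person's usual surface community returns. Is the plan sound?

A skin swab gets most of its bacterial DNA from the outer layers, which tape removes. That causes trouble when a fresh wound is meant to supply a deep reference community, because about 15 strips on healthy upper buttock can leave nothing detectable by qPCR. Findings vary among labs, so anyone needing such a reference should check their own strip counts.

Your reference comes from unstripped skin, with those layers still in place, and it represents exactly the community you are asking about. Your plan is sound, and I would run it this way.

1. Keep the patch area, swabbing pressure and number of strokes constant.
2. Sample each wound only once, as planned, since swabbing can alter it for later samples.
3. Process swab, tape and extraction blanks with the samples, and interpret composition only where the signal exceeds them.
4. Compare every follow-up with the same volunteer's reference, because people differ considerably.

Go ahead and recruit, with the intact patch as your only baseline.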